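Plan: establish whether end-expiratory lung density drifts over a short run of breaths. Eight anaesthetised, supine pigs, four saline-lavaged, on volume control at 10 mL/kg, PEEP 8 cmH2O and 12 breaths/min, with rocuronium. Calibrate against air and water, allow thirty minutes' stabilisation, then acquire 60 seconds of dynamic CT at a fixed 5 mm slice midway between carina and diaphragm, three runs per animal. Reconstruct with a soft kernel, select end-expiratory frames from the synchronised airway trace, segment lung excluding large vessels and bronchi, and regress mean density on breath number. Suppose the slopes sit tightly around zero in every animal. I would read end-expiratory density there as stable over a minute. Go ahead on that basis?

At 12 breaths per minute, each run follows the lung through about twelve five-second cycles. Lavaged regions may open during inspiration and collapse during expiration, so density can change quickly within a breath, and inconsistent frame timing could create or obscure a trend. However, fixed ventilation, paralysis and selection from the synchronised airway trace should return you to the same phase each time. Appreciable timing jitter would also tend to widen the slope estimates, whereas you are supposing tight ones.

The lung's recent history matters too. After lavage or a change in PEEP, recruitment and collapse can continue for minutes. Thirty minutes of stabilisation should let the fastest changes pass, and dynamic scanning allows ventilation to continue, without a breath hold that would alter the state you want to measure. Slow absorption atelectasis or accumulating oedema might still be present but too small to see in sixty seconds. That would limit a claim about the next hour, which you are not making.

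A fixed slice sees different tissue as the lung moves along the body axis. This is mainly a problem when comparing inspiration with expiration. At successive end-expirations under constant PEEP, the tissue should return to nearly the same position. Cardiac motion adds variation, but is unlikely to cancel a real drift in every run and animal.

Measurement could conceivably flatten the result. A mask restricted to aerated tissue could discard newly collapsed lung, but your stated exclusions are large vessels and bronchi. The soft kernel smooths fine detail while largely preserving mean density. Opposing regional changes could cancel, although your endpoint is the slice mean and does not require every region to be static.

I would go ahead as planned. With slopes tightly around zero in every animal, I am fairly confident there is little risk in reading mean end-expiratory density as stable over a minute, in that slice and at those settings.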